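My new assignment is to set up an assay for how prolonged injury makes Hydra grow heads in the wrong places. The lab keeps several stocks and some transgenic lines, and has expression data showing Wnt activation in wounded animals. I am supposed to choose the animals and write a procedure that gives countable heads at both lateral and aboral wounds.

The obvious route is to take the standard transgenic background, hold a wound open and treat Wnt induction as success, but that could leave me with nothing to count. Most transgenics derive from AEP, which activates Wnt genes without making ectopic heads in this assay. Basel and 105 activate them too, and do make heads.

So I will build the procedure around Basel. Immediately after removing head and foot, I will insert fishing line for 12 hours, crosswise through the mid-column for lateral heads or lengthwise for aboral ones. The lengthwise group must then lose its oral half, because the regenerating oral end suppresses the aboral wound. My readout will be ectopic tentacles per animal at four days, with intact impaled polyps as negatives.

Any reporter's parental stock must first prove itself beside transversely impaled, trimmed Basel. If only Basel responds, background is my leading suspect. The evidence on strains is sparse and restricted to crosswise wounds, so I will measure our own response rates before fixing group sizes.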